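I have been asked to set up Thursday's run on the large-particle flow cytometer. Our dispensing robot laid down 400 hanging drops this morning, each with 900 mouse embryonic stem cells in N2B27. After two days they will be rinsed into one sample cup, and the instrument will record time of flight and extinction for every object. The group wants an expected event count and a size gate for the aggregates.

I can't assume 400 similar objects. One aggregate apiece holds for drops with serum and LIF, or N2B27 in round-bottomed wells, but N2B27 drops typically form several unequal ones. The evidence is only qualitative, so I'll photograph about ten intact drops just before harvest and find the mean count per drop, k. I should expect 400 × k × the fraction recovered. The gate must span the sizes in those photographs, because excluding small aggregates would inflate both size and uniformity. If events fall well short, I'll check for loss, fusion or overly strict gating.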